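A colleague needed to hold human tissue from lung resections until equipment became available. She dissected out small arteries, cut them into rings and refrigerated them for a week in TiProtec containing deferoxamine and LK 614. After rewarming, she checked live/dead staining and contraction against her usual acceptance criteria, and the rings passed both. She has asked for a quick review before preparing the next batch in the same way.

Her procedure is appropriate. These two iron chelators become a concern when human lung slices spend three to four weeks in the cold and are rewarmed in their storage solution. Metabolism can then fall severalfold below that of chelator-free slices, with no warning from live/dead staining. Although her material comes from lung surgery, it consists of isolated blood vessels, in which chelators are established protection against cold injury. Her storage is also brief, and she has checked function after rewarming. She should keep both additives and prepare the next batch as planned.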